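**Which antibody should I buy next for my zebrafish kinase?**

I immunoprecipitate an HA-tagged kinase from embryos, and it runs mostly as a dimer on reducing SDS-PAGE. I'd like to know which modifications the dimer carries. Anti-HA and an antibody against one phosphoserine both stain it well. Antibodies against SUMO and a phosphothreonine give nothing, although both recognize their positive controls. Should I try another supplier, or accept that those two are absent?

**Best answer**

Keep your antibodies and try them on kinase that you have deliberately converted to monomers. An SDS-resistant dimer can hide some epitopes on a blot while leaving others exposed, probably because it stays partly folded. Good HA and phosphoserine signals therefore cannot vouch for your two negatives, and a routine brief boil may not open it up.

Make a fresh IP with phosphatase inhibitors and NEM, which stops SUMO from being clipped off. After washing, split the beads into five equal aliquots, and process one your normal way for comparison.

The actual fix is extended incubation of the other four in reducing 2× SDS loading buffer (125 mM Tris-HCl pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT, bromophenol blue). I would start at 95°C and remove tubes after 5, 15, 30 and 60 minutes, although those times aren't validated. If you get breakdown products or aggregates, lower the temperature and wait longer.

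Let an HA blot decide. You want the least harsh treatment that moves nearly all the dimer into the monomer band. If the dimer vanishes without the monomer gaining, you may simply have lost protein.

Load that preparation next to the normal one and probe for HA and each modification. Expect phosphorylation near the monomer position and SUMO about 15–20 kDa higher per copy. Signal that appears as the dimer comes apart, with a matching HA band, points to hidden epitopes. If your normal lane already has plenty of modified monomer, purify the dimer before dissociating it so that you know where the signal came from.

Verify any SUMO band with a SUMO protease. An acceptor-lysine mutant also serves, but it may not dimerize. Keep those positive controls too, since a negative needs both working detection and successful dissociation.

Support for this effect is limited and qualitative, so your paired lanes are the real test. They won't tell you what fraction of subunits is modified, and the treatment is unsuitable for heat-labile or DTT-sensitive marks.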